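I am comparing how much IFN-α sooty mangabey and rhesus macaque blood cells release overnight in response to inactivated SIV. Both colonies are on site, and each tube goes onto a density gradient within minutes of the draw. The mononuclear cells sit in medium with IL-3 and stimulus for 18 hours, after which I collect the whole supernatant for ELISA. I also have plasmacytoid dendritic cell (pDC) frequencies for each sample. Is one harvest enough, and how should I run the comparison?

One harvest is enough for that question. Mangabey IFN-α expression starts early and fades sooner than macaque expression, which causes trouble when the readout is intracellular staining. There, a secretion block added much later than 2 hours can miss cells that have already exported their cytokine. You are measuring the supernatant, where early output collects along with later output. Keep your design and leave out brefeldin A, which would suppress the release you want to measure.

1. Continue isolating cells straight after each draw, and handle both species in every session.
2. Plate equal volumes at 4 million cells/mL, and preincubate with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL, using one lot throughout. Give each animal unstimulated and microvesicle negative controls and a 10 µM CL097 positive control.
4. Leave the medium unchanged for 18 hours. Then spin out the cells and freeze the supernatant in single-use aliquots.
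5. Use an ELISA that recognizes IFN-α from both species. Run duplicates at dilutions within the standard curve, with both species on every plate.
6. Correct for dilution and subtract each animal's microvesicle value from its virus value.
7. Report that concentration. To allow for differences in pDC abundance, also multiply it by the culture volume and divide by the number of pDCs plated.
8. Compare the species with the animal as the unit of replication, showing individual values and a confidence interval for the difference.

Describe the result as net IFN-α accumulated over 18 hours. If the mangabey value is lower and the controls behave, you can report lower overnight accumulation. The total does not tell you whether fewer cells responded or each cell stopped sooner, but you do not need that distinction to answer the question you asked.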